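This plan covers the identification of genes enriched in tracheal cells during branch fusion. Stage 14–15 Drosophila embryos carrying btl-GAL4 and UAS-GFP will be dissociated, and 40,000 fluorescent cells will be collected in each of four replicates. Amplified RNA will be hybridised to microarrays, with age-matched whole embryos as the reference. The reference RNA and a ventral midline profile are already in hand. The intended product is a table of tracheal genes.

**Label choice.** Full collection will wait until the driver is checked. Direct breathless (btl) reporters mark amnioserosa, lateral ectoderm and endoderm besides trachea and midline, producing a mixture that our midline profile could not correct. Whether btl-GAL4 sorts equally broadly is unconfirmed, so we will inventory its expression in whole embryos at high gain at both stages.

**Pilot.** At three gate settings, qPCR will give sorted-to-reference ratios for trachealess, single-minded, markers of every additional fluorescent tissue, and twist as an unlabelled control.

**Decision rule.** Any off-target marker enriched as strongly as trachealess across gates will prompt a switch to another enhancer or a two-label intersection, validated in turn. Residual twist alone will prompt stricter gating.

**Array check.** Genes will be grouped in log2 signal bins of 0.5. Within each bin, we will count in situ annotations as tracheal, ubiquitous, elsewhere or unexpressed, allowing that the last class includes staining failures.

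**Reporting.** Should enrichment remain around twofold, the table will refer to reporter-positive cells, and tracheal assignments will require staining.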